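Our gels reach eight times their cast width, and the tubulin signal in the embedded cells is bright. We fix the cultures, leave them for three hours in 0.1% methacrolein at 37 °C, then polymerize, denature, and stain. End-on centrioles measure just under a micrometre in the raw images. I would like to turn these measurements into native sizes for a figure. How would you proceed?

I would repeat the preparation first. After such lengthy methacrolein exposure, centrioles enlarge only around five times, so dividing by eight would understate their size by roughly 40%.

Give new coverslips 7–10 minutes in 0.1% methacrolein at 37 °C, rinsing immediately afterwards and gelling separately. Average about 20 end-on rings, then divide by an independent native diameter for the same marker. The answer should be near eight. Because this timing has not been widely validated, resolve any mismatch by trying 3, 7, 10, and 20 minutes and choosing whichever agrees with the gel.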